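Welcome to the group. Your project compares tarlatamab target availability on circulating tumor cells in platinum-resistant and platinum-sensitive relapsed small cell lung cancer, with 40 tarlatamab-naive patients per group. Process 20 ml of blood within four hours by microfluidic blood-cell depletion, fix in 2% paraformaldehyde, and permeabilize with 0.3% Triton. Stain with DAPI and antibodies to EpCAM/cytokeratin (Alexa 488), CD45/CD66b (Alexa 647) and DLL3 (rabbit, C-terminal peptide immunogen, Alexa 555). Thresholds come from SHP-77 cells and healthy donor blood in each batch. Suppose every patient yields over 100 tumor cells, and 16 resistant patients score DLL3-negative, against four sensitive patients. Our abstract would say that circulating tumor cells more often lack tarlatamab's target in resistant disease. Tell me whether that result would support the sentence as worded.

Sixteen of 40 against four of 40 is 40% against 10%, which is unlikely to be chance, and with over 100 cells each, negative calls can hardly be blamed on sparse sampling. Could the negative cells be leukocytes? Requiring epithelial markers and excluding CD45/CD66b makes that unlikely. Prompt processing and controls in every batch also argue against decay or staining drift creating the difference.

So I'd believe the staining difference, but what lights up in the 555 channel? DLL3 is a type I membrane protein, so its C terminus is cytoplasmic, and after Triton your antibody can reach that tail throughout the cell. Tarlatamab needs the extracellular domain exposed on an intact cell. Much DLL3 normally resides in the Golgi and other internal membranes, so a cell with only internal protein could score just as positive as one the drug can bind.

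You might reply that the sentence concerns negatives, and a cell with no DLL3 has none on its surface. That is true, but would a dark cell have to be a cell with no DLL3? Picture one that has stopped making the protein and another that displays it with an altered tail, perhaps through different splicing. Your antibody could miss both, yet tarlatamab could still bind the second. SHP-77 cells show that the antibody recognizes their own form of DLL3, and donor blood sets the background, so neither control separates these cases.

The stain can therefore mislead in both directions, counting internal protein that the drug cannot reach and missing surface protein that it can. These data cannot tell us how often either happens, or whether it differs with platinum resistance. Your interpretation may be correct, but the same 16 negatives could appear with the target still present.

I'm confident the result would not support the sentence as worded. I would report that the DLL3 cytoplasmic epitope was not detected in 16 of 40 resistant and four of 40 sensitive patients, with tarlatamab binding undetermined. Before claiming more, stain intact cells from both groups with an antibody matched to the drug's binding site, and sequence the tail-encoding part of the transcript in the negative cases.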